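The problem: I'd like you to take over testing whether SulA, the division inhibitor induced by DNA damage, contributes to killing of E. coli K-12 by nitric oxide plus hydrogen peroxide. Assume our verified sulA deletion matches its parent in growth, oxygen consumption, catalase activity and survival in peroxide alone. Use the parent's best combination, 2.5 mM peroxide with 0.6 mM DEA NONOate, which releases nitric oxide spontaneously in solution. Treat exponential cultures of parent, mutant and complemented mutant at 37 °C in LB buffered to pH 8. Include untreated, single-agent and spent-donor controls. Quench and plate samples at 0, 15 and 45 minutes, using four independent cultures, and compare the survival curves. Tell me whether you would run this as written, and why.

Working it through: My first thought is whether the cells will get their nitric oxide in time, since NONOate breakdown needs protons and we are at pH 8. From what I know of DEA NONOate, its half-life is about two minutes at 37 °C and pH 7.4, so here it should be roughly eight. Most would be released by the 15 minute sample and nearly all by 45. Besides, this combination already works in the parent, and spent donor covers the diethylamine and nitrite left behind.

Once inside, nitric oxide inhibits respiration and catalase, helping peroxide persist and drive iron-dependent DNA damage. A mutant that consumed oxygen or peroxide differently would effectively receive a different dose. But ours matches the parent on both oxygen consumption and catalase, as well as peroxide survival, so I can drop that.

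Next the damaged cells have to make SulA. They may make little while respiration is blocked, which would worry me if we were measuring induction or filament length at 45 minutes. Here, though, they are quenched and plated with their damage still in them. They can mount the SOS response during recovery, and any that SulA permanently stops from dividing will be missing from the colony count. The assay therefore captures a contribution in the flask or on the plate.

Could the mutant look more resistant merely because it keeps dividing while the parent pauses? Millimolar peroxide plus nitric oxide should stall growth in both, regardless of SulA, and their matching counts in peroxide alone argue against that artefact. Continued chemical killing after sampling is dealt with by the quench and dilution. An unrelated mutation in the deletion strain would show up as a failure of complementation.

That leaves the possibility that the curves simply overlap because the DNA damage is lethal by itself. I think that is quite plausible, and with four independent cultures it would be useful evidence against a large SulA contribution under these conditions. I am fairly confident the design answers your question, and I would run it as written.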